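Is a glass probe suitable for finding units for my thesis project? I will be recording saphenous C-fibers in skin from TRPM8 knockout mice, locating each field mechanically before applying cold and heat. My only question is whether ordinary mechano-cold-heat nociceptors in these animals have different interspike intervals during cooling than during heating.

Yes, it is. Probing becomes a concern when you want the knockout's total remaining cold sensitivity, since it can skip a strongly firing, rapidly adapting class. That question calls for an additional search with ice held above the skin.

You are asking only about spike timing in ordinary mechano-cold-heat nociceptors, which a probe does locate. Missing another class leaves their intervals unchanged. Keep your baseline and ramps consistent, make sure each recording is a single unit, and go ahead with the probe.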